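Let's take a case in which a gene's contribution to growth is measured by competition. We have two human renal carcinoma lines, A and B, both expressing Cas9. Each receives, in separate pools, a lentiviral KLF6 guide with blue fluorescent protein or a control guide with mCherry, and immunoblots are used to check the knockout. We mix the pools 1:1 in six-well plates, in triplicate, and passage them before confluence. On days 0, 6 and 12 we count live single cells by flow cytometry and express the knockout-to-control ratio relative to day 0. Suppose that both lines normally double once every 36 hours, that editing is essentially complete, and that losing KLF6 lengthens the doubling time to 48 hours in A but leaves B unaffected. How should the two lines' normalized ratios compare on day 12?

Competition assays grew up around microbes in well-mixed culture, where cells grow exponentially, each cell's genotype sets its own growth rate, and a sample fairly represents the population. It is worth checking whether your adherent carcinoma cells share those properties.

Adherent cells can run out of space, and they must be detached for counting. Crowding would compress the growth difference, while unequal recovery would bias the ratio at each passage. However, you split before confluence, and both populations experience the same handling in the same well. Recovery would need to differ substantially and repeatedly to imitate or erase the expected effect, and nothing here suggests that it would with complete trypsinization. Any constant difference in detecting the two colours cancels on normalization to day 0.

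Carcinoma cells also share secreted factors, so control cells could rescue their knockout neighbours if KLF6 acted mainly through something released into the medium. That would pull A's ratio toward 1, but erasing the difference would take nearly complete rescue. You have specified a 48-hour doubling time after KLF6 loss and given no sign that it depends on the neighbours, so I would use that rate for the mixture.

Twelve days is 288 hours. In A, the controls complete eight doublings and expand 256-fold, while the knockouts complete six and expand 64-fold. In B, both populations complete eight doublings. Passaging removes the same proportion of each population and leaves the ratio unchanged.

On day 12, you should therefore see a normalized knockout-to-control ratio of about 0.25 in A and 1.0 in B, making A fourfold lower. That corresponds to about 20% blue cells among the labelled cells in A and 50% in B. On day 6, the ratios should be about 0.5 and 1.0, respectively.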